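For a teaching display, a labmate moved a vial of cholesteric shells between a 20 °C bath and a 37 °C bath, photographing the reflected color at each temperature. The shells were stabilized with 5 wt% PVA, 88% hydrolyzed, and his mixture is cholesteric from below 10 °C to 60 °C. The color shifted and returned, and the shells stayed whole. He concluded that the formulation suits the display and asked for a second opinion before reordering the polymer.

His conclusion holds. The thing to ask about any heated shell in this grade is whether it becomes isotropic, since cooling back from that state can rupture it within seconds. That is when 98–99+% hydrolyzed PVA is worth buying. Here both baths lie comfortably inside the cholesteric range, with the warmer one more than 20 K below clearing. Moving the vial changes the helical pitch without ever melting the order. He should reorder the same 88% grade and run the display as planned.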